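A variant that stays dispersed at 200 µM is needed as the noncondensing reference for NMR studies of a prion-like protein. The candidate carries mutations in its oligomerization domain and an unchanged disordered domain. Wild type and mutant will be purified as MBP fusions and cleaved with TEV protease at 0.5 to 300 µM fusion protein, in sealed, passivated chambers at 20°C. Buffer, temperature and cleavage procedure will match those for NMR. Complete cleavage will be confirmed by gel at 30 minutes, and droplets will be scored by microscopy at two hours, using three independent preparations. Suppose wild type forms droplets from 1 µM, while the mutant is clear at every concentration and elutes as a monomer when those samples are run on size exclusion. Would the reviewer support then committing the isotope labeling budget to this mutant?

A mutant that stays clear at 300 µM, when wild type condenses at 1 µM, has shifted a long way, and three preparations make a bad batch unlikely. Uncleaved MBP could keep it soluble, but the gel excludes that. Freed MBP is also present with the wild type, where it plainly allows droplets. Sealing and passivation limit evaporation and surface losses, and the buffer and temperature are those the spectrometer will see.

Could there be assemblies too small for microscopy? Size exclusion argues against stable ones. Weak clusters might fall apart as the column dilutes them, but I would expect some transient contacts in any concentrated disordered protein, and they need not disqualify a reference.

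I am less comfortable with the age of the samples. They are scored at two hours, whereas assignment and relaxation experiments commonly keep a protein in the magnet for days. The mutations presumably weaken the oligomerization that brings disordered domains together, but those domains retain every sequence that makes them sticky. Prion-like domains can nucleate aggregates after a long lag, during which the solution is clear and almost entirely monomeric. A mutant that never assembles and one that assembles overnight could therefore give exactly these results.

If this one is merely slow, its signals would fade during acquisition, and exchange with growing assemblies could distort its relaxation rates. I would then be interpreting wild type against a changing reference, with the labeling money already spent. Finding out beforehand costs some unlabeled protein and perhaps a week.

I think the mutant is promising, but I cannot predict its behavior over days, so I would not support the spending yet. I would hold cleaved, unlabeled mutant at 200 µM in NMR tubes at 20°C for the longest planned run, then repeat the microscopy and measure how much monomer remains after centrifugation. If it is still clear and essentially all recovered, I would commit the budget.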